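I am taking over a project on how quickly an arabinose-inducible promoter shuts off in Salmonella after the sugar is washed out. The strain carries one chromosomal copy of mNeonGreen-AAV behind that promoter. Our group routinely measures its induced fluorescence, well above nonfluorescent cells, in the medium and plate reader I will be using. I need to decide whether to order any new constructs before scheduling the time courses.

My concern would be an AAV or LVA tag picked for its plasmid performance, since these leave single-copy reporters invisible to a plate reader in at least one Salmonella strain. I would then start with ASV. But results differ between labs, and what counts is a check at one's own locus. This exact chromosomal reporter is already visible under my conditions, so I have no reason to rebuild it. I'll confirm the starting signal against the usual nonfluorescent wells and schedule the washouts with the strain we have.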